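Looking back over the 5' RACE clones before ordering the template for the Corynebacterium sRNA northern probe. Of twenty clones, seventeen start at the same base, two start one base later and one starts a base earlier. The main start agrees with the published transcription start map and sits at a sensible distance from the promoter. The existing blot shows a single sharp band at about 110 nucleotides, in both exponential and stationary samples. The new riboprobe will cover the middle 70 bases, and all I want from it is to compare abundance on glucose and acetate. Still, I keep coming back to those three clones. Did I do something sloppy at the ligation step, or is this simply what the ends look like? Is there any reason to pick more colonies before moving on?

That is simply what the ends look like, and there is no reason to pick more colonies. RNA polymerase often starts a base either side of its preferred position, so seventeen of twenty at one base, with the rest immediately next to it, is a clean result. Nothing there suggests sloppy ligation. Degraded RNA would tend to give ends scattered further downstream, and you also have the published map, the promoter spacing and a single sharp band all in agreement.

A one-base difference at the 5' end is invisible to a probe covering the middle 70 bases, so more clones could not change the design or the comparison. Report the major start as +1, note the three neighbours, and order the template, checking that the T7 promoter is oriented to give the antisense strand.

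For the blot itself, harvest the glucose and acetate cultures at a comparable growth phase rather than at the same clock time, since they may grow at different rates. Three biological replicates, with 5 to 10 µg of total RNA per lane and 5S rRNA as the loading control, should do it. Probe for the sRNA first, because 5S runs close to 110 nucleotides and its strong signal can be hard to strip completely.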